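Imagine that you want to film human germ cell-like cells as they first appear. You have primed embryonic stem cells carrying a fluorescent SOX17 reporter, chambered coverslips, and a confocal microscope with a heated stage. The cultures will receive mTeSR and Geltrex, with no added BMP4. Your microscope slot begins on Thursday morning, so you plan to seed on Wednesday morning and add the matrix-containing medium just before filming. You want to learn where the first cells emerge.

With that plan, you would probably film some beautiful cysts and no germ cell-like cells. Cells that wait a day for their matrix overlay mostly become columnar epiblast-like cysts or flat amniotic tissue. Give them the same matrix about two hours after seeding, and you get irregular, mixed cysts, where amnion-like cells induce germ cell fate next door, probably through BMP and WNT. Neither extra cells nor a thicker gel underneath makes up for being late.

So let us rewrite Wednesday. At eight, coat the chambers with 1% Geltrex and leave them at 37°C for at least an hour. At half past nine, seed single cells at 30,000 per square centimetre in mTeSR with 10 µM Y-27632, and put them in the incubator. At half past eleven, gently replace the medium with mTeSR containing 4% Geltrex by volume, mixed cold, plus 10 µM Y-27632. Notice that the ROCK inhibitor stays in, because these cells were only just dissociated.

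On Thursday at half past nine, change to overlay without the inhibitor and start filming. Feed daily, with fresh Geltrex every time. Keep BMP, WNT and TGF-β/NODAL inhibitors away, apart from a negative control chamber given 500 nM LDN193189 for the first two days.

What should you see? A spare chamber fixed at 24 hours should contain ISL1-positive cells, and SOX17 should appear around 36 hours in cells lacking ISL1. But your reporter also lights up endoderm, so finish on day 3 by staining for TFAP2C, SOX17 and NANOG. Divide triple-positive cells by total cells, and expect a few percent.

We do not know why those first hours matter, or whether two is the very best number. Before booking a long session, try your line in these chambers with overlays at 2, 12 and 24 hours, and let the day 3 counts choose.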